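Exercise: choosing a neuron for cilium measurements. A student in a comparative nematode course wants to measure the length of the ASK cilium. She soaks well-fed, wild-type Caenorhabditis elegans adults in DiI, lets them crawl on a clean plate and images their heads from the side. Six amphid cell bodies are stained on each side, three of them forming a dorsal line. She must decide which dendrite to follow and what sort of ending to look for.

Images like these arise because certain amphid neurons take up lipophilic dye at their sensory endings, after which it spreads through the membrane to the cell body. The stain therefore shows which cells admit dye, and their names come from a map established by other anatomical evidence.

That distinction matters when a map is borrowed across species. Pristionchus pacificus also displays a dorsal line of three, but its members are most likely ADF, ASK and ADL. Someone studying that animal needs an independent feature, such as the route of the ADL axon, before naming any of them.

The student's worms, however, are wild-type C. elegans adults, the very animals the standard map describes, and they show the full set of filled cells. She can use it directly. From front to back, her three cells are ASK, ADL and ASI. She should select the first, follow its dendrite through successive optical sections to the nose and expect a single cilium. She then measures along it from base to tip, using only endings that she can separate from their neighbors.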